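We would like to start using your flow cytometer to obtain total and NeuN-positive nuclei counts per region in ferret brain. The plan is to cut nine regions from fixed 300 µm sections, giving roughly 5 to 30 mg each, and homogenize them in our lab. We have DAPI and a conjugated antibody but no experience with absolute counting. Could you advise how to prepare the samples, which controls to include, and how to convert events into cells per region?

Use counting beads, and pilot on spare tissue first. Weigh each piece, Dounce in 1 mL of 40 mM sodium citrate with 1% Triton X-100 until no fragments remain, and record the final volume, including rinses.

For totals, stain an unwashed aliquot with 1 µg/mL DAPI, filter at 40 µm and add vortexed beads. Gate DAPI-positive singlets, collecting at least 10,000 nuclei and 1,000 beads. Stain another aliquot overnight for NeuN, using citrate retrieval if weak.

Include unstained, DAPI-only and isotype controls, plus cortex as a positive. Check recovery against hemocytometer counts of unfiltered suspension. Sectioning and dissection can lose nuclei unnoticed, so also count the same territory whole from the unsectioned opposite hemisphere.

Total cells equal (nuclei events/bead events) × beads added × (suspension volume/aliquot volume). Scale up for any unsampled sections, then multiply by that animal's intact total/sum of regional counts, assuming equal proportional loss across regions. Multiply by the NeuN-positive fraction for neurons, and report raw counts too.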